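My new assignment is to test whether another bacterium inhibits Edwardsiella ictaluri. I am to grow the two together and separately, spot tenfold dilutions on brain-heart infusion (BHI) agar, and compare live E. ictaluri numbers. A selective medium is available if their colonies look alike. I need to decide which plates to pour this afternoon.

What matters most is that single cells form colonies. Ordinary BHI can give only patches of E. ictaluri, and a catalase-positive partner might rescue its neighbours, masking inhibition. To get discrete colonies, I'll pour every plate, controls included, with bovine liver catalase at 100 U/mL, added at 45–50 °C. Any selective medium also gets the enzyme and must be checked against supplemented BHI, because matching plain BHI could mean both are failing. Since this is known from just one strain, I'll start by comparing plates with and without catalase.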